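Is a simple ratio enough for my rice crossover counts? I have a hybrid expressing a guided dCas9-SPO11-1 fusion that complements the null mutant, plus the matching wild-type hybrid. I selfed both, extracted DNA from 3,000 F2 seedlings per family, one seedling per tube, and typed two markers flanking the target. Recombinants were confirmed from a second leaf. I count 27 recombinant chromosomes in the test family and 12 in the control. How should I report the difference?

Yes, the ordinary ratio is right for these data.

You would need a background correction if you had typed pollen nuclei by digital PCR. There, each call rests on one partition, and stray DNA or shared partitions with incomplete amplification can imitate a crossover. Over short intervals, such errors can rival the real signal, so people run mixed parental pollen and subtract its rate from both hybrids. Your calls come from individual seedlings and held up in fresh tissue, so you have no such background to remove.

1. Count two meioses per plant. Assuming all seedlings were scored, that gives 6,000 per family.
2. Divide recombinant chromosomes by meioses. You get 27/6,000 = 0.45% for the test and 12/6,000 = 0.20% for the control.
3. Divide the rates to get a fold change of 2.25.
4. Calculate the standard error of the natural log of that ratio, which is approximately √(1/27 + 1/12) = 0.347.
5. Calculate the 95% interval as exp(ln 2.25 ± 1.96 × 0.347), or roughly 1.1 to 4.4. Report it with the raw counts.

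The other common worry is a fusion built from cDNA, which in rice should not be expected to work as the intron-containing gene does. Rescue of the null is the test for that, and yours has passed it.

You can therefore write that this line shows about twice the control's recombination, with a wide interval. Keep the claim to this line and locus, since support for targeted stimulation is still slim and results differ among labs. To check that the increase is inherited and depends on targeting, repeat the count with descendants that remain heterozygous across the region, including siblings that carry the fusion without guides.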